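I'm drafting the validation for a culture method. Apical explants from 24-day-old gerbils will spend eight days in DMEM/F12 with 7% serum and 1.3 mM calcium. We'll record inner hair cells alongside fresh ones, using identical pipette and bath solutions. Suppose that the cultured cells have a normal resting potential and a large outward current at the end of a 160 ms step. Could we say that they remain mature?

A reviewer might query junction potentials, but identical solutions give both groups the same offset. My concern is that you are certifying a cell's state, after days in a foreign environment, by two summary measurements. Cells deprived of the input that keeps them mature can return to juvenile machinery, and different machinery can produce similar totals.

Your 1.3 mM calcium closes most resting transducer channels, withdrawing the depolarisation that sustains these cells' maturity. A slow delayed rectifier can still supply a large current at 160 ms, and an immature inward rectifier can hold a normal resting potential. Regressed cells could pass both of your tests, so you couldn't make that claim.

In this medium, expect cells that are recordable on day 8, but that lost their fast BK current at around day 5 and now carry roughly 100 pA of the inward rectifier I_K1. Test for those directly. Step from −84 mV to about −25 mV and measure at 0.7–1 ms for BK. Then hyperpolarise from −64 mV and look for an activating inward current, without fitting leak at very negative voltages. To keep more BK, increase resting transducer current by buffering free calcium to an endolymph-like 40 µM. Start with about 2.2 mM HEDTA, verify the free concentration, and repeat both measurements against fresh cells.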